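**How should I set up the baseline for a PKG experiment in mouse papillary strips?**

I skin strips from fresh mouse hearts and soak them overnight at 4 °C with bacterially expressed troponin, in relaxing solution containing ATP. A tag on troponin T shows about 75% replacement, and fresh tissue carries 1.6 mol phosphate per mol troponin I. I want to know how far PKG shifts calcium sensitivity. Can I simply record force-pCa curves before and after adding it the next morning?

**Best answer**

Treat with lambda phosphatase just before your first curve. Dilution predicts (1 − 0.75) × 1.6 = 0.4 mol Pi/mol, but you may have considerably more, probably because retained kinases phosphorylate incoming troponin even in the cold. One phosphate per troponin I can already lower calcium sensitivity, hiding PKG's effect. Treating before exchange allows overnight rephosphorylation, and inhibitors leave native phosphate in place.

Mount the exchanged strip and remove ATP with three washes in rigor buffer (in mM: 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA, 1 DTT). Wash three more times with EGTA omitted and 1 mM MnCl₂ added. Incubate in that solution with 3,000 units/mL phosphatase for an hour at room temperature. After three ten-minute washes in relaxing solution, set sarcomere length and record promptly.

This advice rests on limited rat data, so check your strips by Phos-tag blot, aiming below 0.1 mol Pi/mol. Other myofilament proteins also lose phosphate and may contribute to the PKG response. Compare each strip with its own treated baseline.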